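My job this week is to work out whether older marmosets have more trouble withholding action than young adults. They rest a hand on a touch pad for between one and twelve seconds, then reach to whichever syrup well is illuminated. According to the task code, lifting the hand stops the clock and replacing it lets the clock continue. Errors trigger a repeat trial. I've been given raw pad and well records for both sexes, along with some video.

The clock resumes where it stopped. That means a marmoset can begin a reach, cancel it and carry on, several times in a trial that still gets marked correct. Early well contacts would show none of this. Such cheap, unfinished responses can outnumber finished ones severalfold and may carry the clearest age difference.

I'll sort each lift before the light by its ending: a prompt return to the pad, or contact with a well. Both become headline measures. With ages concealed, I'll use lift durations and video to remove sensor chatter and wandering off, taking care to keep brief real lifts. After dropping the repeat trials, I'll divide each animal's counts by its number of trials.

Short waits could wash out an effect, so I'm fixing a split at four seconds now. The model needs age, wait category and their interaction, with sex and repeated observations accounted for. I'll also compare trials completed and mean reaction times, since older animals may be slower or less motivated. This reasoning comes from rats, so I'll report both measures without presuming which is more sensitive.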